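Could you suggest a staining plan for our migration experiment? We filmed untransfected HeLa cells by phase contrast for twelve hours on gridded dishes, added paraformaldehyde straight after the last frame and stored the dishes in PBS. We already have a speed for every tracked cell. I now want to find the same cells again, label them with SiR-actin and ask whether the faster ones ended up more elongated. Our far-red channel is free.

The paraformaldehyde went in before any actin probe did, and that order decides the choice of stain. SiR-actin causes trouble when living HeLa cells are exposed to it, because it stabilises their filaments and can provoke aggregates and blebbing, particularly alongside verapamil. Had you wanted fluorescence during the movie, I would have suggested SiR-XActin, which binds more weakly. Your cells did all their moving unstained and can no longer remodel their edges, so use SiR-actin as you intended.

Stain all dishes together at 500 nM, following the supplier's fixed-cell instructions, and rinse with PBS. Tight binding is helpful here because the signal stays through the rinses. There is no active efflux, so verapamil has no role.

Use the grid to relocate each tracked cell, and acquire unsaturated images at one exposure. Segment the outlines, fit an ellipse to each and divide its long axis by its short axis. Plot that ratio against speed, and check whether the relationship holds within each dish.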